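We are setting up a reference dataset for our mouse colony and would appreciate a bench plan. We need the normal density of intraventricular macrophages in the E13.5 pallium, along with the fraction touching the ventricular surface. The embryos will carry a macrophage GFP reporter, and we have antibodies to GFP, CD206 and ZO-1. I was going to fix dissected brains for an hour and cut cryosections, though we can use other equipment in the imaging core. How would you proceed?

Use thick slices stained inside agarose. Slide-mounted cryosections of the E13.5 pallium show far fewer surface macrophages than living embryos do, with some displaced into the lumen or onto the glass. In life, nearly all lie on the surface, so both of your reference values would mislead. Floating bare, unfrozen tissue through the stain is no solution, as it leaves some regions nearly empty, probably because handling knocks cells off.

The following steps together keep density and position close to life.

1. Fix the embryos whole in 4% paraformaldehyde overnight at 4°C.
2. Dissect a hemisphere, embed it in 1% agarose, and cut 500 µm vibratome slices.
3. Place each slice, still surrounded by agarose, on a coverslip with 1 mm pillars at its corners. Gently add more 1% agarose and a second coverslip, and let it set.
4. In a few slices, count surface macrophages by native GFP and record the fields.
5. Remove the coverslips. Incubate the slices in their gel with anti-CD206 at 1:300, anti-GFP at 1:1000 and anti-ZO-1 at 1:500 overnight at 4°C. Wash, then apply secondary antibodies at 1:1000.
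6. Take confocal stacks. Staining may not be uniform through the slice, so inspect it at the depth where you count.
7. Recount the recorded fields. If coverage was patchy initially or numbers have dropped, review dissection, fixation, cutting and the gel before continuing.
8. Divide surface cells by the ZO-1-defined surface area for density, and by all intraventricular cells for the attached fraction.

The recount cannot detect cells lost evenly before step 4. To check for that, compare with two-photon images of living embryos if your core offers them, using an uninjected hemisphere because macrophages sometimes clump in injected ventricles. Once coverage is even and counts are stable, adopt the embedded-slice values as your colony baseline.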